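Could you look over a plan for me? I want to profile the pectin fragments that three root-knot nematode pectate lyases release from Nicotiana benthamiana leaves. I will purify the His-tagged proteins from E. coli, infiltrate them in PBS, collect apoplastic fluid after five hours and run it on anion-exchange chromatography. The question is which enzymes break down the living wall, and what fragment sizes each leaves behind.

Most people would start with PBS for all three, since it looks even-handed. But a nematode pectate lyase can macerate these leaves within hours at pH 3.8 and leave only faint yellowing after a week in PBS. An empty chromatogram could therefore reflect your buffer.

Find each pH optimum before collecting any fluid. Incubate each protein with 0.2% polygalacturonic acid and 0.1 mM CaCl2 in 50 mM acetate, Tris and glycine buffers spanning pH 3.8 to 10. After 30 minutes at 45 °C, stop with acid and read absorbance at 235 nm against enzyme-free blanks.

Dialyze each protein into a phosphate-free buffer near its peak and infiltrate at 0.3 to 0.5 mg/mL. Give the opposite half of the leaf that buffer alone, and process both halves identically. The control shows what the buffer releases by itself, although it cannot tell you whether the buffer eases digestion.

Label every chromatogram with its buffer, and book the instrument only once you have the three pH curves.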